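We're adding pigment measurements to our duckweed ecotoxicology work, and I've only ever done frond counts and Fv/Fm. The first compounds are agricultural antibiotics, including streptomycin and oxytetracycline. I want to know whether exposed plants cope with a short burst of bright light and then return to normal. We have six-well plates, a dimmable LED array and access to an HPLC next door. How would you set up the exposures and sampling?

I'd expose for seven days, give one bright burst, and follow Fv/Fm and xanthophyll cycle pigments through recovery.

- Start with about 12 fronds in 10 mL Steinberg medium per well, at 24 °C and 100 µmol photons/m²/s. Use four replicates across plates, with a separate well for each harvest.
- Range-find from 0.01 to 10 mg/L, then use untreated controls and three concentrations up to the growth EC50. Renew every two days, because oxytetracycline degrades in light.
- Give 30 minutes at 800 to 1,000 µmol, with lids off and plates in a shallow water bath. Pilot this so controls recover within a few hours, and keep unchallenged wells at every dose.
- Sample before and immediately after the burst, then after 1, 4 and 24 hours at about 20 µmol.
- Blot and freeze about 20 mg in liquid nitrogen within seconds. Extract in cold acetone, and confirm the HPLC separates zeaxanthin from lutein.

Report de-epoxidation as (0.5 antheraxanthin + zeaxanthin) divided by those two pigments plus violaxanthin, along with pool size and chlorophyll. Dark-adapt separate fronds for 20 minutes for Fv/Fm, which can recover before the pigments do. In leaves, millimolar streptomycin can slow zeaxanthin reconversion while Fv/Fm matches the controls. That may not hold for duckweed at your much lower doses, but run the pigments even where Fv/Fm looks normal.

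Both antibiotics can inhibit chloroplast translation and bleach new fronds. If that dominates, use a 24-hour exposure. Adding a lincomycin comparison will help show whether slow recovery simply reflects blocked PSII repair.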